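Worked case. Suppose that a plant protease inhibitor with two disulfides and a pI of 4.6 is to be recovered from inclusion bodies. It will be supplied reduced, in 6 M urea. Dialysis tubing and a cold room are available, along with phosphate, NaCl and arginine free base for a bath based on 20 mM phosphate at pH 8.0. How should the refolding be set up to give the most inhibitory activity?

One component of this bath is able to override the nominal conditions, so the order of preparation is an experimental choice. Whenever a protective substance also changes its medium, the protection may have two sources, and restoring the medium leaves only one.

At 50 mM, arginine free base overwhelms the phosphate and gives about pH 10–10.5. This acidic inhibitor would be more highly charged there, and would probably rearrange its disulfides more readily. Habitual titration to pH 8 might therefore turn recoverable protein into precipitate. Such behaviour is known from just one chitinase, so it needs checking here.

Treat the rise as a possible part of the remedy for aggregation. Set 20 mM phosphate with 50 mM NaCl to pH 8.0, and only then add 8.71 g/L free base. Keep one bath untitrated, and lower two others to pH 9 and 8 with HCl. Dilute a little protein in stages on ice, using fresh urea, to 0.5 mg/mL or less. Dialyse a bag in each cold bath for 16 hours, followed by 6–12 hours in fresh buffer. Measure total inhibitory activity at one assay pH before assigning the rest to a bath.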